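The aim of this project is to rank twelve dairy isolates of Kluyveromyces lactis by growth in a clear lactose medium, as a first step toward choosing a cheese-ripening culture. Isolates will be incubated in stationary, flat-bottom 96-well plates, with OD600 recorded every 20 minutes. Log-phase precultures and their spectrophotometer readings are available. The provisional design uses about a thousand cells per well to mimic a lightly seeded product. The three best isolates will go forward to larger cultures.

In a still well, yeast multiply where they settle, and the reader measures only a portion of that surface. A thousand founders would therefore produce scattered microcolonies whose placement could reorder similar isolates, despite a counting error of only about 3%. We will instead seed for continuous coverage.

The working condition will be OD600 0.01 in 200 µL. Support for these values is limited and may not transfer to this species, so we will first test 0.002, 0.005, 0.01 and 0.03 in four wells each. We will select the smallest inoculum producing both superimposed curves and a uniform lawn after a day.

Well bottoms will also be inspected in the main run. Isolates showing discrete colonies will be repeated with more cells, and those showing mounds with more volume or fewer reads. Accepted curves will be ranked by the exponential-phase slope of log blank-corrected OD against time.

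Because K. lactis relies heavily on respiration, static wells may limit its growth. We will check the ranking in shaken flasks before choosing isolates.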